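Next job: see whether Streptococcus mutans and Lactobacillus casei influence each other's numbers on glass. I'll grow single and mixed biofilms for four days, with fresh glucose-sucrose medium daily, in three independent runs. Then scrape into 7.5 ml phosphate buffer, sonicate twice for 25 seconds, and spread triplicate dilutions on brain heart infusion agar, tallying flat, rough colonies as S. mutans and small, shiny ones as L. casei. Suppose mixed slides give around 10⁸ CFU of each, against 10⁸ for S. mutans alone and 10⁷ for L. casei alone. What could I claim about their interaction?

I'll start with what lands on a plate. A total of 10⁸ CFU in 7.5 ml is about 1.3 × 10⁷ per ml, so spreading 0.1 ml of a 10⁻⁴ dilution gives roughly 130 colonies of each species. That is busy but countable, and neither swamps the other.

Could I be misreading the colonies? If L. casei had really stayed at 10⁷, I would have about 13 of its colonies and would need to misassign over a hundred others, approaching half the plate. With distinct morphologies and single-species plates for reference, that seems unlikely. Overlooking small colonies would only understate the increase. Checking a few of each type microscopically for rods or cocci would settle it.

I also wonder about chains and clumps, since each gives only one colony. Different dispersal could plausibly shift counts by twofold or so, but a false tenfold gain would require much better separation of L. casei from mixed biofilms under identical sonication. Sticky S. mutans glucan should, if anything, make separation harder.

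I could therefore claim that, under these conditions, S. mutans increases the culturable L. casei recovered from glass about tenfold, with no evident change in its own numbers. The benefit looks one-sided, although a small effect on S. mutans could go undetected. I couldn't yet call it growth stimulation, because better attachment and retention in the glucan matrix through daily medium changes would give the same counts. Counting the spent medium and testing a glucosyltransferase-deficient S. mutans would help separate those explanations.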